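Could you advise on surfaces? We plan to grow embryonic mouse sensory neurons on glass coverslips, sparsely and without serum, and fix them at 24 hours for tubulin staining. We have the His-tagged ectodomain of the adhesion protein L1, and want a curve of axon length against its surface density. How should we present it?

Most people would worry first about adhesive proteins from serum, but your medium has none. I would look instead at the fact that you are adding something your sample may be able to make. When a system provides its own supply, the zero dose is already a dose, and further additions look feeble. A nitric oxide donor, for instance, excites isolated snail neurons yet does little in intact ganglia, where the tissue's own production probably saturates the response.

Your cells have a day in which to put adhesive material on any exposed glass. That would lift the bottom of your curve and make L1 seem less important than it is.

Chick sensory cultures, even sparse and serum-free ones, can grow well enough on glass to hide a coated molecule's effect, apparently by shedding proteins. Labs differ on this, and for mouse cells with L1 it is only a suspicion, so check for axons on bare glass. To measure density dependence, use arrays of 5 nm gold dots spaced about 30 to 140 nm apart, and passivate the intervening glass with polyethylene glycol (PEG). Attach L1 to the dots through a nickel-loaded thiol-nitrilotriacetic acid linker, with the tag at its membrane-proximal end so that it faces outward. Accept the curve only if PEG-only glass stays essentially cell-free for all 24 hours.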